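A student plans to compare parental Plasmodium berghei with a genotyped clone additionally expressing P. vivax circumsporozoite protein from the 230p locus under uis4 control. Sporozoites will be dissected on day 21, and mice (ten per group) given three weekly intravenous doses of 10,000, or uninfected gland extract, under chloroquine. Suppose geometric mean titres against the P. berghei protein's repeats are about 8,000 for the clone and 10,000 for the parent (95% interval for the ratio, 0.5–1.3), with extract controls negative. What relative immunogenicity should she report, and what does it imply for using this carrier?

Circumsporozoite protein coats the sporozoite, and its central repeats are the dominant target of antibodies after sporozoite immunisation. Chloroquine kills blood stages while leaving sporozoites and liver stages intact, so the mice see these antigens repeatedly without developing sustained malaria. The 230p locus is a standard insertion site that is dispensable in P. berghei, and the uis4 promoter is active in salivary gland sporozoites and liver stages. The clone therefore makes the P. vivax protein in addition to its own, whose gene and promoter are untouched.

Could antibodies to the added protein be inflating the clone's titre and hiding a loss? That would require strong cross-reaction between the repeats, but the two species have quite different repeat sequences, so it is unlikely to contribute much. The groups also share sporozoite age, dose, route and drug cover, and the negative extract controls show that mosquito material does not account for the signal. The titres are a fair comparison of responses to the carrier's own protein.

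The ratio of geometric means is 8,000 divided by 10,000, or 0.8. She should report that the clone elicited about 80% of the parental anti-repeat titre, with a 95% interval of 50–130%, and that no difference was detected. The estimated gap is smaller than one twofold dilution step. The interval still allows anything from a halving to a modest increase, so she should describe the responses as comparable rather than identical.

Adding the P. vivax gene has thus left the carrier strongly immunogenic, with no evidence that the response to its native circumsporozoite protein is impaired. This supports using it as a carrier and going on to measure the response to the P. vivax antigen it was built to deliver.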